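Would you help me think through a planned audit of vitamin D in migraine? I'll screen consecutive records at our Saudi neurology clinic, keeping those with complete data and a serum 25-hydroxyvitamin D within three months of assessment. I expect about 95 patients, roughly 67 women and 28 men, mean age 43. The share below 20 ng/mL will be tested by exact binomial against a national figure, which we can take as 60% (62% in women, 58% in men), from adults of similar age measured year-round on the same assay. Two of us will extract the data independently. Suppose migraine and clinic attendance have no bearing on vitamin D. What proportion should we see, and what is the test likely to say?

You should see about 61% below 20 ng/mL, or roughly 58 of your 95 patients, and the exact binomial test will very probably show no significant difference from 60%.

With women making up about 70% of the sample, it is natural to ask whether the sex mix inflates the rate. Applying the national figures gives 67 × 0.62, or 41.5 women, and 28 × 0.58, or 16.2 men. Together that is about 57.8 patients, or 60.8%, against 57 patients at exactly 60%. The imbalance adds less than one patient. It would take a much wider gap between the sexes to matter, since even an entirely female sample would be expected to reach only 62%. The overall national figure is a suitable comparator.

Sampling variation is far larger. The standard error with 95 patients is about five percentage points, so roughly 95% of audits like yours would find between 51% and 71%. A count of 58 would give a two-sided p value of about 0.9, with a 95% confidence interval of roughly 50% to 71%. To reach significance at 0.05, you would need approximately 67 or more deficient patients, or 47 or fewer. Under your assumptions, that would happen only about one time in twenty, essentially the usual false-positive rate.

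You can run the comparison as planned and report the count, the proportion, its exact confidence interval and the p value. A result near 61% would mean that vitamin D deficiency is common in your migraine patients, at a rate consistent with that of the general adult population.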